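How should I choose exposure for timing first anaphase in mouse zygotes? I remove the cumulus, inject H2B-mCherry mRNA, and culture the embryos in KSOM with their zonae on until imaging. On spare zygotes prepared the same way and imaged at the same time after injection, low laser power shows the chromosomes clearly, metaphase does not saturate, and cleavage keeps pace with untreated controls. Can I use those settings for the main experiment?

Yes, keep those settings and prepare the embryos just as you did for the pilot. You have checked what matters: the chromosomes are readable, their brightest stage fits within the detector's range, and division proceeds on schedule.

The zona becomes a concern when mouse zygotes take up SPY555-DNA and SPY620-Actin from the medium. One laboratory has observed much stronger labeling after dissolving it with acid Tyrode's, so exposures chosen on intact embryos may be excessive for stripped ones. Your label, however, is translated inside the cell from injected mRNA and never has to cross the zona. Removing it would add acid exposure and leave you with fragile, sticky embryos for no expected gain.

Hold the mRNA concentration, injection volume, and delay before imaging as steady as you can. Leave some intensity headroom, since expression varies among embryos, and include untreated controls in each session. Then record at a fixed interval and score anaphase onset as the first frame in which the chromosome masses separate.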